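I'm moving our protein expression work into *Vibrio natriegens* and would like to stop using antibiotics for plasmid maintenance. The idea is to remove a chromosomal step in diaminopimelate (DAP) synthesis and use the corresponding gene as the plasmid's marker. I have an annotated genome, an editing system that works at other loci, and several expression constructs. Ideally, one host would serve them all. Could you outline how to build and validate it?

The customary route is to knock out the pathway on DAP plates, bank the auxotroph and add plasmids later. Its weakness is the period spent living on the supplement. *V. natriegens* does not seem to survive that, perhaps because it takes up DAP poorly, so expect the decisive knockout to give no mutants whichever editing system you use. Arrange the work so that the cells always have a functional gene.

1. Find every isozyme for your chosen step. For Asd there are two. Either can go without harm, so an easy first knockout tells you nothing about DAP feeding.
2. Before removing the second, introduce constitutively expressed asd1. This is the step that decides the outcome. Since you want a shared host, put it on a curable helper with an origin and marker that can coexist with your other plasmids.
3. Make sure that this copy contains no guide target or deletion homology arms.
4. Make the final knockout on your usual salt-supplemented medium, selecting for the helper and editing plasmids. Try the same edit with an empty vector and DAP. Getting mutants only with the helper indicates that chemical rescue is at fault.
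5. Establish that all chromosomal copies are absent, using primers outside the arms and sequencing. A DAP-dependence screen cannot find complemented mutants.
6. Cure the editing plasmid and bank the host with its helper.
7. For each product, introduce the asd-bearing expression plasmid first and cure the helper afterwards. Then omit antibiotics and measure retention across a fermentation's worth of generations.

This advice draws on limited evidence from one strain background and on general practice for essential genes. If a plasmid-free host matters to you, first silence a tightly controlled complementing copy and see whether any DAP concentration sustains growth with lysine, threonine and methionine present.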